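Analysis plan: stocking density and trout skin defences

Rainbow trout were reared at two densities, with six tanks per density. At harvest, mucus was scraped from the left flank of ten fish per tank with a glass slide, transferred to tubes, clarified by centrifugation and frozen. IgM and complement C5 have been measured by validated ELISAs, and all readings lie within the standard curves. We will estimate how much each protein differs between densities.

The natural first analysis is to compare tank means using the same mucus preparation for both proteins, and we will do exactly that. Had the mucus been soaked up with wipes, gauze or cotton, the material could have retained one protein while releasing the other. Each target would then need its own recovery check against an absorbent-free aliquot. Our samples went from a glass slide into tubes, so that loss cannot have occurred. We will average concentrations within tanks and report each density difference with its 95% confidence interval.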